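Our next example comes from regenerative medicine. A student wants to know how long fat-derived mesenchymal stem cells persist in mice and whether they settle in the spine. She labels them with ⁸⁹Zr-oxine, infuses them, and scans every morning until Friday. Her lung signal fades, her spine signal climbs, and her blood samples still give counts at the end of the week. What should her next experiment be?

Remember that the scanner follows zirconium wherever it goes. When a cell dies, its metal travels through blood into bone and looks like a surviving, homing cell. You might propose injecting dead cells. That diagnoses the trouble but leaves it there. She should repeat the experiment with and without intramuscular deferoxamine: 50 mg/kg, half an hour before infusion, then three doses every day until scanning ends. Most loose metal is then excreted, while living cells seem to hold theirs. That evidence is slim, so she should test retention in a dish. With gallium-68, she would choose oral deferiprone.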